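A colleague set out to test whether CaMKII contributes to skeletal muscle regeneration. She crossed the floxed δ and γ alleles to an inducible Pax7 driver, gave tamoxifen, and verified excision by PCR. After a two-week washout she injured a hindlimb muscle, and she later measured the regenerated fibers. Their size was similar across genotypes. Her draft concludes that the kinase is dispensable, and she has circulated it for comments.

The conclusion requires that the protein was absent when repair began, and excision does not show this. CaMKII can remain in quiescent satellite cells three months after tamoxifen, while the existing fibers keep their intact genes. Her design therefore favors finding no difference, even with a much longer washout. She should use one cycle of regeneration to dilute the protein and build fibers from knockout nuclei, then score a second cycle. All genotypes, including Cre-only controls, should go through these steps.

1. Administer tamoxifen for six days running, then once a week until week 8. This schedule is meant for mice starting at four weeks old and needs a pilot in older animals.
2. Inject cardiotoxin at week 8, and let the muscle recover for eight full weeks.
3. At week 16, isolate myoblasts from that muscle in a separate cohort and compare CaMKII with controls by western blot. If it remains, stop and check for unrecombined cells and fibroblast contamination.
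4. Measure fiber size and Pax7-positive cell numbers at this stage too, so that deficits left by the first repair can be recognized.
5. Differentiate some myoblasts and count nuclei per myotube. Deficient cells manage two or three nuclei but seldom form large myotubes, which a fusion index can hide.
6. With depletion confirmed, reinjure the same muscle in the remaining mice. Collect it 14 days later and measure fiber cross-sectional area over entire sections as the primary outcome.

She should plan for fibers roughly 10 to 15 percent smaller, starting with six to eight mice per group. That expectation has limited support and may not carry from female gastrocnemius to males or other muscles. Persistence is also a preliminary finding, which she can check by blotting fresh satellite cells after her washout, and the eight-week interval is not a proven minimum.

Finally, smaller fibers would not demonstrate a self-renewal defect. By then both fibers and stem cells are mutant, and the kinase probably acts in the growing myotube.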